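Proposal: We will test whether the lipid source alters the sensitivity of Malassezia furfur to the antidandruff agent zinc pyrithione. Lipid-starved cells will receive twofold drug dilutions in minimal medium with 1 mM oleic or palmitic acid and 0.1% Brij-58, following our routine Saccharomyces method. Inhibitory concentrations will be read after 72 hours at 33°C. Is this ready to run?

Review: The assay scores absence of growth, using a lipid carrier validated in a different fungus. Whenever the background formulation cannot sustain the test organism, its failure is indistinguishable from the treatment's success.

That applies here. Despite its usefulness for Saccharomyces synthase mutants, Brij-58 gives no growth of starved M. furfur with either acid, for reasons still unknown. Every dilution would look inhibitory, and the lipid source would appear irrelevant. Reducing the Brij will not rescue the plates.

Please replace it with 1% Tergitol NP-40, a different product from Nonidet P-40, in which both acids support efficient growth. Prepare 10 mM acid in 10% Tergitol, warm and filter it, and dilute tenfold, rewarming the palmitic stock first. Begin the drug series once drug-free wells grow comparably on the two acids and wells with Tergitol alone stay clear.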